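In an allergic mouse lung, many eosinophils carry Ly6G, the surface protein that immunologists target to remove neutrophils. Inject the antibody and eosinophils can disappear too, probably by direct depletion, while neutrophils get the credit for whatever changes. A reagent's reputation covers only the settings in which it was earned.

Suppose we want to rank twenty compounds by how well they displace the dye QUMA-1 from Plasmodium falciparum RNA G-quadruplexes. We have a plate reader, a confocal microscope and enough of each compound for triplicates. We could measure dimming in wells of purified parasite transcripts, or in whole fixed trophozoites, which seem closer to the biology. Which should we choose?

The second route trusts a label somewhere new, and new surroundings can offer it targets that the original testing never revealed. Our dye corresponds to the antibody, and RNA to the neutrophils. The unexpected second target, which only experiment could identify, is parasite DNA. A compound that displaced dye from DNA could therefore rank as a fine RNA binder.

Although QUMA-1 is RNA-selective in human cells, much of its signal in fixed P. falciparum appears nuclear and is DNase-sensitive. Only some is RNase-sensitive, so whole-parasite brightness overstates RNA. Choose the purified transcripts, free of DNA, and confirm folding with potassium, lithium and motif-disrupted controls. If you later take hits into parasites, digest parallel slides with DNase or with RNases A and T1, for an hour at 37°C, before attributing any dimming to RNA.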